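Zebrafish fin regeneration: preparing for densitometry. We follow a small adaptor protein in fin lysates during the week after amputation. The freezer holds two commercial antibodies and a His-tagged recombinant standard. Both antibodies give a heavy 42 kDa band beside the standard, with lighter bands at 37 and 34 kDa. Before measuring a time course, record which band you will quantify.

Antibodies with overlapping immunogens can bind the same abundant stranger, and a tag can slow your standard enough to match it. The adaptor could therefore be a lighter, lower band.

1. Compare immunogens and add an antibody against an unrelated region, because different vendors do not guarantee independence.
2. Run untagged adaptor, because tag mass does not reliably predict the shift.
3. Probe equally loaded normal and verified knockout fins with every antibody, because each band needs its own test.
4. Quantify the band that disappears, is recognized through unrelated regions and matches untagged adaptor.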